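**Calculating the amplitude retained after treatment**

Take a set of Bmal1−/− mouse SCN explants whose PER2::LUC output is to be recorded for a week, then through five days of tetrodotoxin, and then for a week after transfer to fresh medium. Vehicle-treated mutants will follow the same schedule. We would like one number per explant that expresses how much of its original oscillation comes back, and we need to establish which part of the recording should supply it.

Write the light output as L(t) = B(t) + R(t), where B is a slowly drifting baseline and R is the rhythm. Fitting and subtracting B leaves R. Because mutant cycles are irregular, measure their peak-to-trough heights individually, and call the mean height A. The retained fraction is then F = A(after) / A(before).

This ratio represents recovery provided that the later window falls after the rhythm has had its chance to restart. That condition fails for a single washout of Bmal1−/− explants chronically treated with MDL-12,330A or H-89, which, on qualitative evidence, usually restart only after a second. The drug here is tetrodotoxin, after which both mutant and wild-type explants recover immediately. There is no lag to accommodate, so the week following the first transfer is the right window.

Ageing of the culture and the medium change also affect amplitude, and the vehicle group shares both. Dividing by its mean gives F(corrected) = F / mean F(vehicle). Wash once, record the planned week, and report that corrected fraction for each explant.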